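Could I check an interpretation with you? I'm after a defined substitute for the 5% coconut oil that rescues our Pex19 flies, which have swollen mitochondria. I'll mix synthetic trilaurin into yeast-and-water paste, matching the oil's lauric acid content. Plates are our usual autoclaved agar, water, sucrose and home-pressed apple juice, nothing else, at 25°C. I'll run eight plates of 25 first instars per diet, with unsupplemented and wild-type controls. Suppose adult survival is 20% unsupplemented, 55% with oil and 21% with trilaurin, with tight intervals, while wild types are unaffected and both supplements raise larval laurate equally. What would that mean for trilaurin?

The first thing I would question is delivery. Coconut oil is soft or liquid around 25°C, whereas trilaurin melts in the mid-forties and could sit in the paste as crystals that larvae avoid or digest poorly. That would make a failure uninformative, except that both supplements raise larval laurate equally in your scenario. Some measured laurate could be gut contents, but undigested material would have to match the oil group's total by coincidence, so poor uptake is an unlikely explanation.

Could trilaurin be helping while also doing harm? Unaffected wild types argue against a toxic impurity or spoiled food texture. Mutants might be more sensitive, but they benefit from the same laurate load in oil, and harm would need to cancel benefit almost exactly to land at 21% against 20%. Your preservative-free plates also allow microbial growth, which medium-chain fats can influence. However, the autoclaved base and yeast are common to all diets, and if oil works partly through microbes, trilaurin has still failed to reproduce that benefit.

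The substantial difference is everything else in the oil. Lauric acid makes up only about half its fatty acids, so your matched diet supplies about half the added fat and omits caprylate, caprate, myristate and the minor components. The shorter chains enter mitochondria particularly readily and could matter to these animals, as could total energy. This limits what you can say about mechanism, since laurate might still contribute within the mixture. It does not weaken the test of whether trilaurin alone replaces the oil. With eight plates per diet, tight intervals and the oil reaching 55% alongside, you would have seen a comparable rescue.

I would conclude, with good confidence, that trilaurin at the oil's lauric acid dose is not a substitute under your conditions, and that raising laurate by that amount is insufficient to rescue adult survival. You can take that negative result as it stands and set this formulation aside.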